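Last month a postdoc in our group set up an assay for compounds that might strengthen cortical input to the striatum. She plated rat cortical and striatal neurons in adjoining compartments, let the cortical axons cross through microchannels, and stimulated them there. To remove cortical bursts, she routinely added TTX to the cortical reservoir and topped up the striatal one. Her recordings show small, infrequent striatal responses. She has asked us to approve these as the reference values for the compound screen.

These values should be collected again with a different cortical treatment. Quieting the cortex is sensible, because stimulated axons also conduct backward and can set off bursts there. However, TTX may creep to the stimulation site despite the opposing flow and remove most of the input. The screen would then test compounds on a pathway that barely fires. Glutamate antagonists avoid this because they leave conduction intact.

1. Using fresh cultures, record unstimulated activity and then responses to 200 biphasic pulses at 3-second intervals. Start at ±800 mV and 260 µs per phase.
2. Exchange plain medium and record again to measure the effect of handling.
3. Give the cortical compartment 50 µM CPP and 50 µM CNQX, with no TTX.
4. Set the striatal fluid level about 2 mm above the cortical level, which supplies roughly 20 Pa. Go by height, as reservoir shapes may differ.
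5. Ignore the first 20 minutes after any exchange, then deliver the same train.
6. Count spikes on each electrode in both compartments over the 10–300 ms following each pulse. This is the decisive check: cortical responses should disappear while striatal responses survive. If the striatal ones dwindle, look for antagonist leakage, since the synapses under test also use glutamate.
7. Examine the cortical traces for leftover firing, because intrinsic and directly evoked antidromic spikes need no synapses.

Response timing and spontaneous bursting may shift, so she should examine large and small bursts separately. To say that a compound acts on the direct connection, she will need early, time-locked spikes that vanish when striatal glutamate receptors are blocked.

The approach rests on limited work in hippocampal cultures. It should suit a glutamate-driven cortical source, but striatal responses may differ in size and shape. She should confirm step 6 in her own preparation before adopting new reference values.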